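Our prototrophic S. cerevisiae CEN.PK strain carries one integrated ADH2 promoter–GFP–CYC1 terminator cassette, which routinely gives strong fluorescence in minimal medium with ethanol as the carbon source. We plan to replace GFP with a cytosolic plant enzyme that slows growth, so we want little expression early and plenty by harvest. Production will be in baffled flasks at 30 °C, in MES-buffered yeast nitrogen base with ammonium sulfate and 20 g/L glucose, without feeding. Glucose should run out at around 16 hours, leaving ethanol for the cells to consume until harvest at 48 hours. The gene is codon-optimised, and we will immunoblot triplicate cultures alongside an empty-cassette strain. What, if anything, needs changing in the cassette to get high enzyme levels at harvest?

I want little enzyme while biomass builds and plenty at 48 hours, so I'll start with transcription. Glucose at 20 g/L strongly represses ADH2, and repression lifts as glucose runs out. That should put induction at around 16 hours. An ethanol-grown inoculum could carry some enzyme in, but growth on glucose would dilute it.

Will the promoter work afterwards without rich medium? The only evidence I have is from cultures grown on ethanol. The flasks at 30 hours will contain the same carbon source, but their cells will have passed through glucose exhaustion and will be sitting in used medium. Lifting repression does not guarantee full activation, so I cannot assume the two cultures will express alike.

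I could not calculate the difference from the recipe, or even be sure there is one. It has simply been found experimentally that this promoter usually gives little expression after the diauxic shift in minimal medium, sometimes only a few percent of what it gives on ethanol alone. It can do well in rich medium, and the reason for the contrast is unclear. Keeping it would probably give me good early growth and very little enzyme.

I would therefore put the gene behind SSA1, which tends to climb as glucose falls and suits a two-day batch better than the earlier-peaking HXT7. That preference rests on limited GFP data. Before cloning, I would grow the existing reporter strain in the production medium and compare its 48-hour fluorescence with an ethanol-grown culture, which will reveal the shortfall cheaply. I would also blot an early sample of the new strain, since stress can switch SSA1 on prematurely.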